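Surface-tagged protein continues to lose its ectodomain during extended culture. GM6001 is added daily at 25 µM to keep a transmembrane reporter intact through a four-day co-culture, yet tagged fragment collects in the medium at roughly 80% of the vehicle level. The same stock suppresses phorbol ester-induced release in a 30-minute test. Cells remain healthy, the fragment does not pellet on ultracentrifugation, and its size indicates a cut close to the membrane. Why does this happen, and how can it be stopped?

A metalloproteinase may still be cutting the stalk. The phorbol ester test shows that your stock blocks acute shedding, largely by ADAM17, but slow release over days can persist despite daily GM6001 even when it depends on ADAM17. Why, and for how many substrates, is unclear. Alternatively, inhibition may fade between doses or be incomplete against basal ADAM10 activity, or the cut may come from other enzymes, particularly serine proteases from either cell type or the serum.

First, take medium 24 hours after dosing and use it in your 30-minute test, alongside spent vehicle medium. If it no longer inhibits, replace medium and drug every 12 hours or try 10 µM marimastat.

Either way, deplete ADAM17 in the reporter cells with two stable shRNAs and confirm by blot. If both reduce release relative to a non-targeting control, use those cells for the co-culture.

If the spent medium still inhibits, also run overnight collections with GM6001 plus, individually, camostat (10 to 50 µM), aprotinin (10 µg/mL), the ADAM10 inhibitor GI254023X (5 µM) or a BACE inhibitor. Include a furin inhibitor if the stalk has a multibasic site. Compare reporter cells alone with the co-culture, and normal with reduced serum, to locate the activity. Wash before collecting so that old fragment does not mask inhibition, and check that any effective combination is tolerated for four days.

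If you only need an intact reporter, the most durable fix is usually to shorten the stalk or replace it with one from a poorly shed protein. Inspect the tag and linker too, since lysines and arginines there can introduce cleavage sites. Confirm surface expression and function after any redesign.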